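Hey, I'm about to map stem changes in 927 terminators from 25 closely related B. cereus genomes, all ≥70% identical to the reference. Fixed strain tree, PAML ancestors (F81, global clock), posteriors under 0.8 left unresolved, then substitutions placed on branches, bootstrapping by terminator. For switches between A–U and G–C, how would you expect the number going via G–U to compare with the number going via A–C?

An intrinsic terminator works through its RNA hairpin, so selection on a stem position depends largely on whether it still pairs. A switch between A–U and G–C takes two transitions, and their order sets the intermediate. Starting from A–U, changing A to G first gives a G–U wobble, which fits the helix at a modest cost. Changing U to C first gives an A–C mismatch, which disrupts it much more. Both routes use the same two kinds of mutation, so the main difference is that G–U is more likely to persist until the second change arrives.

I'd therefore expect clearly more switches via G–U than via A–C, in both directions, reading each sequence as its transcript. I wouldn't predict an exact ratio.

I did wonder about F81, since it treats sites independently and ignores the excess of transitions. To reverse the answer, though, it would have to misorder the steps systematically in favour of A–C. It knows nothing about pairing, both routes consist of transitions, and among closely related genomes confident ancestral states depend mostly on the observed bases in neighbouring strains. It should be adequate for this comparison.

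Many switches will have both changes on one branch, or an ancestor below your 0.8 cutoff, and so will have no assignable route. Count those separately, and report the G–U to A–C ratio among the resolved ones with your bootstrap interval.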